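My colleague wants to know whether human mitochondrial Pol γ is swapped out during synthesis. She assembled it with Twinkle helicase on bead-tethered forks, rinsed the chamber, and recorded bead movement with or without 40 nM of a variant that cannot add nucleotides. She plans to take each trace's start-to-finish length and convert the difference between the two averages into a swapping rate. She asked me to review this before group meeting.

The conversion assumes that the variant can only end runs. It might also bind Twinkle and steady the fork without evicting anything. That could hide displacement, or lengthen runs and give her a negative rate.

Her most useful addition is a chamber with 40 nM active Pol γ. If both proteins extend runs equally over the rinsed control, the benefit probably needs no catalysis. If the variant gives shorter runs than active enzyme, exchange becomes plausible. The variant should also lack exonuclease activity.

She should then rescore the traces, because start-to-finish length merges separate runs. A workable pause is at least three seconds below one tenth of the mean rate. Resolution should come from inactive tethers, with unresolved bins left out of the exponential fits. Displacement shortens uninterrupted runs relative to the rinsed control, whereas filling a vacancy after spontaneous departure cannot. Restarts with only the variant in solution indicate that the original enzyme stayed.

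Whether Twinkle is stabilized this way needs testing. She can check whether the variant prolongs unwinding by the helicase alone.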